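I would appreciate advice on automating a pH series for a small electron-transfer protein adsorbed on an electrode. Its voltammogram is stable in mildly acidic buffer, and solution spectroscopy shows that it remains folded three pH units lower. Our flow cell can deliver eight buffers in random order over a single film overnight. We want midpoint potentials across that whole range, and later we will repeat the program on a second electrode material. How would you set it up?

Random order works only if the film is unharmed by each buffer, and your spectra cannot establish that. Acid and a surface together can permanently silence a protein that withstands the acid alone. It seems to remain adsorbed in an altered structure. One early acid step could therefore invalidate the rest of the night.

Begin by acquiring your indispensable data in the buffer where the signal is stable.

Then program round trips, each on a newly prepared film, from that buffer to one test pH and back. Make successive targets only slightly more acidic. For each trip, compute R = A(after) / A(before), where A is the baseline-subtracted peak area in the starting buffer. Run the identical pumping sequence without changing pH to obtain a control R. A clear shortfall against the control marks your boundary. Determine it separately for the second material, since it belongs to the combination of protein and surface.

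Have the program halt if the wave collapses. The loss may be permanent, the residual signal should not be fitted, and a film that does not recover must be replaced.

Investigate any such loss by confirming the fold and cofactor in that exact buffer with circular dichroism and visible absorption. Repeat the run behind a dialysis membrane to exclude washout, and with extra salt to reveal reversible electrostatic effects. If neither helps and the dissolved protein is intact, the surface is implicated. Use surface infrared to ask whether the protein has gone or changed, weighing band shifts against electroactivity because reorientation also produces them.

Beyond the boundary, a surface-tolerant redox partner may relay electrons for you. Incubate the two proteins together, enclose them under the membrane, and scan at around 2 mV/s. Include controls with each alone, with a non-partner and with a redox-inactive variant. The resulting peak is kinetically positioned and is not a midpoint.

Support for the distortion mechanism is indirect, and your protein may tolerate the full range. If the round trips show that, randomize within it.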